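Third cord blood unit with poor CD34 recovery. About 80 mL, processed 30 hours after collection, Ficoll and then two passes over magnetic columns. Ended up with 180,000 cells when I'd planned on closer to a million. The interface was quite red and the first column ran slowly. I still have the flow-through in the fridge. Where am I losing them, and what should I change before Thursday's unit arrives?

My best bet is that you're losing them at the first column, with red cells and debris from an aged unit clogging it. By 30 hours, granulocytes and red cells separate poorly on Ficoll, and dying cells release DNA that traps progenitors in clumps. The gradient itself is the next suspect. The units may also start low, since a million recovered from 80 mL is a good result.

Today, stain the flow-through for CD34, CD45 and viability with counting beads, using a CD34 clone your selection beads don't block. Several hundred thousand live CD34 cells would implicate the columns, and you can filter, relabel and rerun them if they're still healthy. If there are few, they were lost earlier, stuck in the column or never there. On Thursday, count CD34 cells in the whole blood, interface, both flow-throughs and final product to settle it.

Ask for a unit under 24 hours old and keep it at room temperature. Dilute it with three volumes of PBS containing 2 mM EDTA, and spin over room temperature Ficoll at 400 g for 35 minutes, brake off. Harvest generously, and include a 200 g wash for 10 minutes to remove platelets. If the pellet is still red, lyse with ammonium chloride for 5 to 10 minutes, though nucleated red cells may persist. Treat clumps with DNase I at 100 µg/mL in buffer with magnesium and no EDTA.

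Label with Fc block, scaling the beads to your cell count, and pass the cells through a 30 µm filter just before loading. Use cold, degassed buffer with 0.5% BSA and 2 mM EDTA, and split a dirty sample across two columns. Check purity before the second pass, which always costs cells and may be unnecessary.

If the units remain this red, sediment with hetastarch before Ficoll. If starting counts are the limit, request larger units, pool donors if your experiment allows, or buy frozen CD34 cells.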